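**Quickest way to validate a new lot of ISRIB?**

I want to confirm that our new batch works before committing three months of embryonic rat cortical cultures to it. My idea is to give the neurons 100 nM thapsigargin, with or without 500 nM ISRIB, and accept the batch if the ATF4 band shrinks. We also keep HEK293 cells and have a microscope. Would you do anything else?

**Best answer:** In these neurons, at those doses, the ATF4 band can stay at full strength while ISRIB is partly restoring protein synthesis. Your test could have you returning a good batch.

Run your blot on the HEK293 cells, where active ISRIB does suppress ATF4 at the same concentrations. Then set up neurons with vehicle, thapsigargin, and thapsigargin plus ISRIB. After five hours, give them 50 µM homopropargylglycine in methionine-free medium for 30 minutes, detect it by click chemistry, and image individual neurons. Stain sister wells for MAP2 and ATF4 at six hours. If labeling climbs partway back toward vehicle, the drug is acting, however bright the neuronal nuclei remain.

*Follow-up: Is that sure to work?*

You can rely on ATF4 as a readout in HEK293 cells, and the labeling is a workable measure of translation. I can't promise that your neurons will hold on to their ATF4, because labs get different results there. Your sister wells will tell you. Accept the batch if it suppresses ATF4 in HEK293 cells, and carry both readouts into the neuronal series.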